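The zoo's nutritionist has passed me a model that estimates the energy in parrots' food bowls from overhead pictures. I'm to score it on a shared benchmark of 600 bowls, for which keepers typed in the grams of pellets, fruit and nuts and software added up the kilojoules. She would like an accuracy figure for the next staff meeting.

A summed label inherits every mistake in its parts. If 8.0 g of walnut became 800 g, a sensible prediction looks terrible, and a handful of such bowls can dominate the error spread. I'll therefore screen the labels first for impossible amounts, odd ingredient portions and sums that disagree, then examine those pictures. Weights change only on independent evidence, with energy recalculated. Unrepairable records get dropped from the corrected copy, and everything gets logged. She'll receive two scores with the change counts: original labels for comparing with publications, and corrected labels for judging accuracy.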